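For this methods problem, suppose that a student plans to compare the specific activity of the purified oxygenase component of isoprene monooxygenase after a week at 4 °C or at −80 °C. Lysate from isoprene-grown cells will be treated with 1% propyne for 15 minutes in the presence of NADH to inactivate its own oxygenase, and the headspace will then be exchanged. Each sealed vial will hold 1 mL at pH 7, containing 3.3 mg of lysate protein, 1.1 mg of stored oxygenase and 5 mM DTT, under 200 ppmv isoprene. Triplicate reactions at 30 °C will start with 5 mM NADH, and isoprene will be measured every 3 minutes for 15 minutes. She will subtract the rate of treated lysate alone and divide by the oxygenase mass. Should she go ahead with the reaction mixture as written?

We need the rate to be proportional to the amount of surviving oxygenase, so let's see what else could set it.

Residual propyne could inactivate the added enzyme, but the headspace exchange should remove most of it. Surviving native activity and isoprene leakage are covered by the lysate blank. NADH at 5 mM should comfortably exceed what trace isoprene requires over a short assay, and the time course would reveal exhaustion by other lysate enzymes. DTT is the same in both arms.

What about the partners? The oxygenase needs reductase, ferredoxin and coupling protein, all supplied here only by the lysate. Propyne disables the native oxygenase without removing it, so it may still compete for them. We are adding 1.1/3.3, or a third, of the lysate's protein mass as one component. If native oxygenase were, say, 10% of the lysate, that would be 0.33 mg, and the partners would now serve (1.1 + 0.33)/0.33, or about 4.3 times, their usual load.

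We could therefore be on a plateau where more oxygenase adds no rate and merely lowers the calculated specific activity. Excess oxygenase might even reduce the rate by spreading the ferredoxin and coupling protein across different molecules. A sample that had lost substantial activity could then look as good as an intact one. Delivery of isoprene from the headspace could impose a similar ceiling. Neither triplicates nor blank subtraction would reveal this, although it remains a risk rather than a demonstrated fault.

So we shouldn't have her commit to 1.1 mg yet. She should first titrate fresh oxygenase, from about 0.1 to 1.5 mg, against the fixed 3.3 mg of treated lysate, then compare the stored samples at a loading well within the proportional range. We can be confident in that design, and would guess, with only moderate confidence, that the right loading is below 1.1 mg.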